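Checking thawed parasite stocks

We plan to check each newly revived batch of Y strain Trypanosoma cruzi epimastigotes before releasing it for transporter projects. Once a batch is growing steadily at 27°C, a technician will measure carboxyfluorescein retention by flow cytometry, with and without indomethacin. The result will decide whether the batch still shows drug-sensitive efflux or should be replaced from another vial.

The usual choice is to test cells in their culture incubator, but indomethacin shifts so few of these epimastigotes at 27°C that a sound batch could be discarded.

1. Place the main tubes at 37°C, because several times as many cells respond there. Hold duplicates at 27°C to record behavior at growth temperature.
2. Prepare vehicle, 600 µM indomethacin and 200 µM MK-571 tubes for each set. MK-571 is the stronger inhibitor and provides a reference. Do not increase these to 900 µM and 300 µM, respectively, which are toxic over 24 hours.
3. Add 5 µM carboxyfluorescein diacetate for 30 minutes in glucose-containing RPMI. Read an aliquot immediately, so that unequal loading is not mistaken for blocked export.
4. Change to dye-free RPMI for 30 minutes, replacing the inhibitors so that the block continues.
5. Stain all 37°C tubes for dead cells, since damage can distort retention.
6. Gate each set on its own vehicle tube, because baselines may differ.
7. Accept or replace the batch on its live-cell response at 37°C.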